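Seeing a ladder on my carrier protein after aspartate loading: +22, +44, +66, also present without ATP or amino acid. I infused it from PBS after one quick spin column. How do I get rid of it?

Those are sodium adducts from the PBS, with each sodium replacing a proton to add 22 Da. They are unrelated to loading, and one spin column simply leaves too much salt behind.

1. The best fix is LC-MS through a C4 column or trap. Wash for 3 to 5 minutes with 5% acetonitrile and 0.1% formic acid, diverting to waste, then elute with an acetonitrile gradient.
2. If you have to infuse, acidify and bind the protein to a C4 or C18 tip, wash five or more times with 0.1% formic acid, and elute in 50 to 70% acetonitrile with 0.1% formic acid. Aim for 5 to 10 µM protein.
3. For native spray, use two or three successive spin columns, each thoroughly equilibrated in 100 mM ammonium acetate.

If the ladder persists, flush the line and emitter, and use fresh LC-MS solvents and plastic tubes. Next time, run the reaction in Tris-HCl at pH 7.5 without added NaCl if the protein tolerates it, remembering that disodium ATP also brings sodium.

Aspartate should add 115.0 Da to the holo protein, close to five sodiums at 110, so recheck your assignment against the no-ATP control once the spectrum is clean. Keep loaded samples cold and acidic where possible, and run them promptly because the aspartyl thioester is labile.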